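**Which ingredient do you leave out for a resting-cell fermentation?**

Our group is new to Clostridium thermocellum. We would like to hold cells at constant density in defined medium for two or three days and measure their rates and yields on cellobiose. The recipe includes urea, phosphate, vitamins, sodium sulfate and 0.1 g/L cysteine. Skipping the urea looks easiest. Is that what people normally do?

**Best answer:** Leave the urea in. Without nitrogen, expect fermentation to falter after a day, stranding about half the sugar, possibly because some glycolytic enzymes need ammonium.

Restrict sulfur by washing cells anaerobically into medium with no sodium sulfate and 0.01 g/L cysteine. Let them double about once, and start timing when the OD flattens. Base yields and rates on moles of cellobiose consumed minus half the moles of glucose released, and quote rates by interval because they drop. These concentrations aren't established optima, so check that products still rise after 24 hours.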